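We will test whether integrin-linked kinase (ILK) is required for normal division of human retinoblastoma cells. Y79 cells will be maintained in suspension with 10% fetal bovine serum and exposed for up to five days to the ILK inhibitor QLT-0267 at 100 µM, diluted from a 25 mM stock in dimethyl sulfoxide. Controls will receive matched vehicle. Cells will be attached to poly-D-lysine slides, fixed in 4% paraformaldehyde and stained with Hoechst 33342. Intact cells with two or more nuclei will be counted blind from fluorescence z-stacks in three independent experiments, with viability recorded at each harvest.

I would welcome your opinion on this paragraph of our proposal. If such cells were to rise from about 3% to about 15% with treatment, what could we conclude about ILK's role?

A rise from 3% to 15% in blindly scored multinucleated cells would suggest that treatment disrupts mitosis or cytokinesis, and the obvious reading is that Y79 cells need ILK to divide normally. The matched vehicle accounts for the 0.4% dimethyl sulfoxide, and z-stacks help to distinguish multinucleated cells from clumps.

The difficulty is the inhibitor concentration. QLT-0267 is generally used on cells at roughly 1 to 20 µM, and selectivity cannot be assumed at 100 µM for five days, even allowing for serum binding. Compounds directed at ATP sites tend to affect additional kinases as the dose rises, and interference with several mitotic kinases, such as Aurora B, produces this same phenotype. Recording viability will not resolve the matter, because cells that fail cytokinesis through another target can remain alive. ILK is also widely regarded as a pseudokinase that acts mainly as a scaffold, which further weakens the link between drug response and ILK function.

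I would add a dose series extending down to about 1 µM and, more importantly, deplete ILK with two independent siRNAs or inducible CRISPR, with rescue by a resistant construct. Multinucleation that follows depletion and is reversed by rescue would support the proposed requirement.

As written, the experiment would show that 100 µM QLT-0267 increases multinucleation about fivefold in Y79 cells. It would not establish that ILK is required for their normal division.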